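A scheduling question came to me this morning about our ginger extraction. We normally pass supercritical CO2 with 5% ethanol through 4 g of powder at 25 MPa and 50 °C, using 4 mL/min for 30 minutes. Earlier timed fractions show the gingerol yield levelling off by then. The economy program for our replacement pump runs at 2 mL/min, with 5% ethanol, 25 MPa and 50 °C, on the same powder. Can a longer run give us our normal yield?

I'll recommend 60 minutes on the economy program. The solvent-to-feed ratio is flow × time / plant mass, so the old method supplies 4 × 30 / 4 = 30 mL/g. At half the flow, delivering that amount takes twice as long.

I would hesitate if the proposal weakened the fluid, for instance by cutting ethanol or changing temperature. Yield can then settle at a lower plateau that extra time barely improves, or it can keep rising and nearly recover. Reports are mixed, and I would have to check by fitting each condition's plateau separately and reading the gain from the weaker one's curve.

Here, however, composition, pressure and temperature all match. The same powder meets the same solvent, so there is no reason for the extractable amount to fall, and the ordinary calculation with one plateau applies. Slower flow also allows more contact time, so an equal volume should extract at least about as much.

I'll enter the hour in the schedule and compare the first batch's routine gingerol assay with our normal range.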